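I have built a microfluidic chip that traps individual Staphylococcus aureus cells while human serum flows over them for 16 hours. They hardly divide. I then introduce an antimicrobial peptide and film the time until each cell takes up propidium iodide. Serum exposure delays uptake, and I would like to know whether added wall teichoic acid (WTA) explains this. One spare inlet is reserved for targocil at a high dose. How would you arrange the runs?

Use two TarO inhibitors in separate runs, and verify chemically that they stop WTA accumulating under your chip conditions. Targocil acts later, at export, and can leave D-alanylated WTA above broth levels in serum even at 128 µg/ml. Nobody knows why. Your films cannot reveal such a failure, because cells that already do not divide have no growth for a drug to stop.

1. Perfuse tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml for the entire serum exposure. Seek the same outcome from both, as tunicamycin can also act on peptidoglycan. Targocil can be a third condition.

2. Add a serum-only run and freshly loaded exponential broth cells. Draw all serum from one batch.

3. Since the traps hold too few cells for extraction, run larger chambers in parallel with matching materials, serum exposure and drug delivery. Recover those cells and check by viable counts that the doses are sublethal.

4. Extract WTA from the same number of cells per condition. Determine polymer by native polyacrylamide electrophoresis and alcian blue staining, then assay D-alanine enzymatically in those extracts.

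5. Confirm that serum alone raises both readouts, and compute the remaining fraction of each rise as (inhibitor − broth)/(serum − broth). Proceed only with values near zero. Anything well above that calls for another dose or compound.

6. Deliver the peptide in serum to every group, broth cells included, so that binding to serum proteins is equal.

7. Track peptidoglycan with a fluorescent D-amino acid in companion channels, because a change there could also shift uptake times.

If both verified blocks shorten the delay while peptidoglycan accumulates normally, added WTA is implicated. If the delay persists, the addition is unnecessary, although the original WTA may still matter.

The inhibitor comparison rests on one strain background and one dose of each drug, so treat these concentrations as starting points for your flow system.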